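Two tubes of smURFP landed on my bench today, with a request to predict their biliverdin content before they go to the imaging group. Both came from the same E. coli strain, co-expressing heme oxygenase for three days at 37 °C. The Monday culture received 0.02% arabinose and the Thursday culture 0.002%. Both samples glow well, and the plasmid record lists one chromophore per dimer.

I shouldn't predict half loading for both, because occupancy follows induction. Fast expression probably outstrips biliverdin synthesis, so I expect roughly a fifth of Monday's chains to be filled, against most of Thursday's. Those guesses have slim support, so I'll check by denaturing intact LC-MS, covering both forms' elution. The loaded fraction is the deconvoluted +583 Da intensity divided by loaded plus unloaded intensities, assuming equal response. Anything above half means some dimers carry two. If the imagers need saturation, I'll treat Thursday's with tenfold excess biliverdin, repurify and check again.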